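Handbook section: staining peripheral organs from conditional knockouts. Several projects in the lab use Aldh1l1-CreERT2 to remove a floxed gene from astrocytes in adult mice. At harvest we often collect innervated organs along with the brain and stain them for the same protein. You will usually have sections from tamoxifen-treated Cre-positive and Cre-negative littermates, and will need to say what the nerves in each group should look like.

1. Predict lower nerve staining in Cre-positive mice if Schwann cells make the protein. Despite its astrocyte reputation, Aldh1l1 is detected in tongue Schwann cells, and this driver can reduce a floxed protein in tongue nerves. Nerves are therefore unsafe as an unrecombined control.

2. Co-stain your organ for Aldh1l1 and S100. The evidence covers one protein in tongue, with colocalization in tumor-bearing tissue, so other settings need checking. If possible, count Cre reporter activation in SOX10-positive nerve cells, since endogenous protein does not guarantee transgene activity.

3. Establish the protein's source and lifetime. Axonal, vascular and long-lived protein can remain after successful glial deletion.

4. Outline nerves with an independent marker so that dim bundles are counted. Compare background-subtracted glial intensity between genotypes, using one average per mouse.

5. If staining is unchanged, confirm induction in brain and test nerve for recombination, because staining alone cannot show that Schwann cells were spared.

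6. Use a second driver or local manipulation before crediting astrocytes with a phenotype. Schwann cells, ganglionic glia and liver could also contribute.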